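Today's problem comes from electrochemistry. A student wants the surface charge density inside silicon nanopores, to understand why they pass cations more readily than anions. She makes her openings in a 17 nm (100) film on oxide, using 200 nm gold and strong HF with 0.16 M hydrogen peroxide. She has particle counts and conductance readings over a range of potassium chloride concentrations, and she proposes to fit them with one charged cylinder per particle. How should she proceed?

She needs cylinders before she can fit cylinders. With that much oxidant, the gold tends to wander along the film, probably because it cannot descend into the oxide. It leaves cuts under 10 nm wide that may run for micrometers. Her fit would mistake all that extra wall for extra charge or width. An excess of HF, the usual assurance of straight pores in bulk wafers, does not prevent this.

Have her make new chips at roughly 20 mM peroxide and 19 M HF. That means one volume of 30% peroxide freshly combined with 160 of water and 320 of 49% HF. She protects the backside oxide and etches for a minute under 10–20 µL, with every HF safeguard, since small skin exposures can be fatal.

The recipe has only qualitative support, so she should scan several micrometers at a time by SEM and halve the peroxide alone if slits remain. Then she counts circular oxide undercuts by differential interference contrast, measures pore diameters by TEM, and fits the charge with that geometry fixed.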